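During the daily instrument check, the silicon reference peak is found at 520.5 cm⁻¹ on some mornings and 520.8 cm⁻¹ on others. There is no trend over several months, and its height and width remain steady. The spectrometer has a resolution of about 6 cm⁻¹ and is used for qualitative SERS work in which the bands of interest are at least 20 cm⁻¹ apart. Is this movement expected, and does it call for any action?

Yes, this is expected, and it needs no action. The two readings sit either side of the usual silicon value of about 520.7 cm⁻¹, and a 0.3 cm⁻¹ difference is readily explained by small changes in room temperature, grating position or peak fitting. It is a twentieth of your resolution and cannot confuse bands 20 cm⁻¹ apart.

Keep logging the daily check after a consistent warm-up. Unless your procedure specifies otherwise, ±1 cm⁻¹ is a sensible tolerance for this work. Recalibrate if the peak falls outside that, and investigate if it begins to drift steadily, broaden or lose intensity.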